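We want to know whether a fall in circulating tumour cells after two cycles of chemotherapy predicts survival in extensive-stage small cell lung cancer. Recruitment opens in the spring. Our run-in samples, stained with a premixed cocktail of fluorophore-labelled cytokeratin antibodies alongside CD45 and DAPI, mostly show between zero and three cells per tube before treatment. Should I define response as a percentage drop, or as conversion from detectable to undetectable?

Hold off on either definition until you know the stain can see these cells. Small cell cancers can be poor in cytokeratin, and a directly labelled cocktail may then show only about one cell in ten, whatever its isoform range. Conversion to zero could simply be chance among the few that are visible.

Split some fresh samples and stain half as you do now. Stain the other half with unlabelled IgG1 cytokeratin clones CK3-6H5, AE1 and AE3 at 5 µg/mL for 30 minutes. Wash, then add Alexa Fluor 488 anti-mouse IgG1 at 10 µg/mL for 20 minutes, which loads several fluorescent antibodies onto each primary. Include DAPI and an IgG2a CD45-PE, such as 5B1, in that second incubation, since an IgG1 clone would attract the secondary to leukocytes. Wash and image, taking thresholds from a dim line, healthy blood and a control without cytokeratin primaries.

Support for this approach comes from a few cultured lines, so your paired samples matter. If patient counts rise while controls stay clean, adopt it for every visit and define response from the new baseline counts.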